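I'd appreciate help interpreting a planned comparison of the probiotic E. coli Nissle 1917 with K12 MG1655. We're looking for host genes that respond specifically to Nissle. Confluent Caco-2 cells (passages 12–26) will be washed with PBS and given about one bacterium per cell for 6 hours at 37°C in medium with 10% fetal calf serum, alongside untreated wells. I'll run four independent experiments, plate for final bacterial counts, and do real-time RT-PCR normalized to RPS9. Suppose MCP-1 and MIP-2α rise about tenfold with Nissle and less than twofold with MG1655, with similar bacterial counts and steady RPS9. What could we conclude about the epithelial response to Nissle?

The signal begins with bacteria that can multiply roughly a hundredfold or more in six hours, consuming glucose and releasing acid. Unequal growth or cell damage could imitate a strain-specific response, but similar final counts and steady RPS9 make either an unlikely source of a more than fivefold gap.

Bacterial products then reach Caco-2 receptors. This tumour line responds weakly to lipopolysaccharide and lacks mucus and immune partners, so the contrast could be peculiar to it. That would require its sensing to favour Nissle in a way normal epithelium does not. However, Caco-2 retains ordinary epithelial pathways, including flagellin sensing and NF-κB signalling, and both strains meet the same cells. The magnitude may differ in the gut, but nothing here suggests an artefact.

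Finally, transcripts pass through extraction and reverse transcription, where losses should be shared with RPS9 and similar between treatments. Secreted protein is left behind in the medium and goes unmeasured.

The supported conclusion is that Nissle induces MCP-1 and MIP-2α transcripts much more strongly than MG1655 in this epithelial model at six hours, a real strain-dependent proinflammatory response. Primary epithelium would test its generality, and additional strains would show whether it is unique to Nissle.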